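A fit told how many components to find will bend them to cover everything present. I met this in reading about spatial memory. Remembered dots drift toward certain parts of a picture, and fitting a preset number of attracting points can merge neighbouring regions and misplace them. The count that comes out is simply the one that went in.

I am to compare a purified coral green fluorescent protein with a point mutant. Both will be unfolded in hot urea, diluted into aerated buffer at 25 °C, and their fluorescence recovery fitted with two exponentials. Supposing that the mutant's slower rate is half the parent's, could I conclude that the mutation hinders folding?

My two exponentials are a preset count too, and the slower could merge two processes as one point merges two regions. If one of them were chromophore maturation, a mutant that merely matured slowly would look like a poor folder.

GFP can show such a phase without deliberate reduction, typically 10–20% of recovery near 0.02 min⁻¹, probably from immature protein. For my coral protein that is only a suspicion, and freeing the count won't identify what turns up. So I'll denature each protein with 5 mM dithionite, dilute without it, and measure reoxidation. I'll record ordinary recoveries for five maturation half-times and allow a free third rate. If that matches the same protein's reoxidation rate, I'll exclude its amplitude from the folding fractions and compare only the two faster phases.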